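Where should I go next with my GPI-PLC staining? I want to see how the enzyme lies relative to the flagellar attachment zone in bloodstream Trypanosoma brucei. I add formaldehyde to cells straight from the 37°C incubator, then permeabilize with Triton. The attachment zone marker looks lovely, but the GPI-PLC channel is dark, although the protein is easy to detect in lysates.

Such blanks probably arise when warm formaldehyde stitches the variant surface glycoprotein coat together above GPI-PLC. Triton dissolves lipids but leaves that mesh standing.

Cool the cells before fixing them. Add five volumes of ice-cold PBS, pH 7.5, containing 10 mM glucose and 40 mM sucrose. Pellet and wash at 4°C, resuspend cold, and mix equally with ice-cold 6% paraformaldehyde. Keep them at 0°C for 10 minutes, then wash, block and stain. Look for a patchy line beside the attachment zone, and verify its absence in a null mutant.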